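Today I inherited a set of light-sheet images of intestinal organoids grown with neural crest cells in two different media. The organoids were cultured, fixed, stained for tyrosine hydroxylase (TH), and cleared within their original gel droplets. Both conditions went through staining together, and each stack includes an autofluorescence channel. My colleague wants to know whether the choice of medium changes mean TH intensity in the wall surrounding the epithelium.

The usual first move is to outline the wall on autofluorescence and average TH inside it. With dissected intestine, I would first inspect 3D surfaces, because muscle and myenteric plexus can peel off unnoticed and bright mesenteric bundles can remain attached.

These organoids never left their gel, however. Nothing pulled on their outer layers, and no mesentery supplies them with nerves. I will therefore draw ordinary outlines on coded files, divide summed TH by wall volume, and compare the two media on that basis.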